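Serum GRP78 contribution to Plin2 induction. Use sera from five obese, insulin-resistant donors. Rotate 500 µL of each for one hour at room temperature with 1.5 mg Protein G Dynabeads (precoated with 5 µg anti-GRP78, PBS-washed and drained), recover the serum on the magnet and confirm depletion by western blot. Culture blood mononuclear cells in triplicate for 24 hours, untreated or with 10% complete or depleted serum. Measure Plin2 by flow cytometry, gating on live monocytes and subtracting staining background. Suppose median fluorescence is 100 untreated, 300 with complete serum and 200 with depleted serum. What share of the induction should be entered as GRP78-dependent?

Protein G immunoprecipitation is usually applied to lysates containing little competing immunoglobulin, and the supernatant is often discarded. Your serum is rich in IgG and goes onto cells, so it is worth asking what else the beads remove or add.

Your 500 µL contains roughly 5 mg of IgG, whereas the beads hold only around 10 to 15 µg. They can therefore remove well under 1%, far too little to explain a halved response. Serum IgG could displace some capture antibody, but your western blot checks that GRP78 actually left the serum.

Carryover is also small. Washed, drained beads should leave a few microlitres of PBS, diluting the serum by roughly 1%. Even complete antibody release would give only 1 µg/mL in culture, against about 1 mg/mL of donor IgG, and actual release should be much lower. A large nonspecific effect is unlikely, although serum treated with isotype-coated beads would be a useful confirmation.

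Complete serum raises fluorescence by 200 units above untreated cells, and depleted serum raises it by 100. I would enter about 50% as GRP78-dependent, calculated as (300 − 200)/(300 − 100), working it out for each donor before summarizing. This is the share of serum-induced Plin2 signal lost on GRP78 depletion. It could somewhat understate the contribution if appreciable GRP78 remains, and the rest of the induction plausibly reflects fatty acids and other serum components.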